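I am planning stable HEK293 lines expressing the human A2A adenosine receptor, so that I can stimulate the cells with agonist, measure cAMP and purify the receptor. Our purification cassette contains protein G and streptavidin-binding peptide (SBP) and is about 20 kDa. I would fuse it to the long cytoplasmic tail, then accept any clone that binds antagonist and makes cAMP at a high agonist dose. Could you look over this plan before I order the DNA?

A cAMP reading at a high dose comes from the plateau of the response curve, where receptors of very different sensitivity can look alike. An antagonist binding signal arises without any need for G protein coupling. Your clones could therefore pass both checks and still respond poorly to moderate stimulation.

That is what happens with your proposed construct. In stable HEK293 lines, A2A with this cassette on its tail binds antagonist tightly and reaches a comparable maximum, but it needs about 20 to 30 times more CGS21680 for half-maximal cAMP than it does with the cassette at the N-terminus. The cassette probably hinders coupling to Gs, although the lower receptor numbers in these lines may contribute.

Build the fusion in this order: two protein G domains, a TEV protease site, SBP and the full-length receptor. You need no added signal peptide. If you later change the receptor or tag, compare full agonist curves with untagged receptor at similar surface expression. For the present work, order the N-terminal construct.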